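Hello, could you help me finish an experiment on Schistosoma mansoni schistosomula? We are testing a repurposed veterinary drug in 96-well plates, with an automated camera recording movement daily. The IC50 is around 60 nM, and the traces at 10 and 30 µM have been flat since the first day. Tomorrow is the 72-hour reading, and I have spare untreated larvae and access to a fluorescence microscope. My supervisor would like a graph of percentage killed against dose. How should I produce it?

A flat trace arises whenever larvae stop contracting, whether they are dead or merely paralysed with intact membranes and working enzymes. Juvenile liver flukes can stay motionless but alive for days at about a thousand times a motility IC50. Your flat traces and low IC50 therefore cannot supply the graph, so keep tomorrow's plate for an independent viability test.

1. Validate the stain today on spare larvae, because the recipe below is for juvenile Fasciola and may need adjusting. Healthy larvae should stain green and heat-killed larvae red.
2. Tomorrow, measure movement against solvent controls at the same time point, since control activity changes during culture.
3. Immediately wash those same larvae three times in phosphate-buffered saline at 37°C, taking care not to lose any.
4. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. Incubate for 20 minutes at 37°C in the dark, then image both channels.
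5. Confirm that the solvent controls are green and a freshly killed control is red before trusting the treated wells.
6. Score green without red as viable, and red without green as dead. List ambiguous larvae separately.
7. Calculate viability as 100 × viable larvae / larvae examined. For your graph, plot 100 × dead larvae / larvae examined, giving counts and replicates at each dose.

Show movement in a separate panel, and label the 60 nM value as motility inhibition. Describe still, green larvae as immobilised but viable at 72 hours. Whether they can recover is another question, which requires washing out the drug and continuing culture in parallel wells.

If the staining fails, report the movement data and mark survival "not determined". The evidence on how often paralysed flukes survive is thin, so no correction factor can stand in for your own counts.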